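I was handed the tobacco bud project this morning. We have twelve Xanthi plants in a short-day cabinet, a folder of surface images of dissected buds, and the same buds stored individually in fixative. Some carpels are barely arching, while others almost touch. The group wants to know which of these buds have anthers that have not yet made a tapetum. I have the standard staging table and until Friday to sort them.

Most people would look up unfused carpels, read stage −6, and conclude that the tapetum, at −5, is still absent. But carpels close slowly, and under short days the inner tapetum precedes fusion by roughly two days. I should expect it already in my nearly closed buds, although the barely arching ones may lack it.

I will section each bud, score fusion, inner tapetum and outer tapetum separately, and order the buds by pistil length measured in the sections. That timing is thinly documented, so my own slides will decide which buds qualify.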